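Yeast biologists diagnose weak cell walls by three signs: bursting that osmotic support prevents, sensitivity to a wall-targeting drug, and constant stress signalling. Retained glycerol produces all three, probably by raising pressure against a reinforced wall. Each sign reports stress, whatever its source. Tests with one blind spot can be unanimous and wrong.

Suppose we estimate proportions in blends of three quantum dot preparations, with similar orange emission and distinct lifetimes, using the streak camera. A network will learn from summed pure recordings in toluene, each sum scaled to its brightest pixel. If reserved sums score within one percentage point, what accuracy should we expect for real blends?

Training and scoring both assume that blends equal summed references, so, like the yeast signs, they would fail together. Expect the score to be optimistic. With dyes, errors can reach ten points or more, probably because networks read slight spectral deviations as composition. For dots this is only a suspicion, so try equalizing the channels and measure the outcome.

1. Sum background-subtracted references before any channel scaling.
2. Drop dim wavelengths with one fixed mask.
3. Divide each remaining decay by its own peak, in sums and blends alike, and retrain.
4. Compare both networks on real blends of known composition, and quote the error found there.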